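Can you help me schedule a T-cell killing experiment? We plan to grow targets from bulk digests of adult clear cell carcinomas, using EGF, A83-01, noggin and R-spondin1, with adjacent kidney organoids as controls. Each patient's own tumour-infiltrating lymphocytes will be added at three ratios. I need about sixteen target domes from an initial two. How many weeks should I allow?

Donor mismatch won't complicate things, since the lymphocytes are autologous. The timetable, though, assumes that the population you expand stays the population you sampled. With mixed starting material, the medium can shift the proportions at each split. If normal epithelium fills your target domes, tumour-specific T cells will look ineffective, however punctually the cultures arrive.

So settle the medium first. Leave out A83-01 and R-spondin1, which assist normal kidney but aren't needed by these tumours. Keep 50 ng/mL EGF, which they generally need despite what VHL loss implies. This pattern is empirical and unexplained, so reserve two weeks to withdraw each factor from tumour and control cultures side by side, looking for omissions that set back only the controls.

Then expect splits of 1:2 to 1:3 every two to three weeks. Your eightfold expansion needs two or three splits, so allow roughly six to twelve weeks including initial outgrowth. Follow 3p loss and any VHL mutation along the way, and thaw the lymphocytes once the targets are confirmed as tumour.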